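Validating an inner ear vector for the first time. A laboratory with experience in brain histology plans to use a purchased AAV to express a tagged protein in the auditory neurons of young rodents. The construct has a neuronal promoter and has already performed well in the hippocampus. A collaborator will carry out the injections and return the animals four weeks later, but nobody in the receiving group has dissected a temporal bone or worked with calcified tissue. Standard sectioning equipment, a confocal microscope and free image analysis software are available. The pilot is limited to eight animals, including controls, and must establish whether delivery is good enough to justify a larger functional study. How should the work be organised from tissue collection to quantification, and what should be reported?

The best approach is to count labelled spiral ganglion neurons in mid-modiolar cryosections. Use six unilaterally injected animals and two vehicle controls, and practise on spare heads first.

1. Perfuse with 4% paraformaldehyde and collect both temporal bones and the brain, since virus can spread.
2. Open the bulla, remove the stapes, pierce the round window and apex, and gently flush with fixative. Postfix for two hours.
3. Decalcify in 10% EDTA at pH 7.4 until pliable, about three days for mice and a week or more for rats.
4. Reserve two injected ears and one control for 220 µm vibratome sections perpendicular to the modiolus, which show hair cell rows with their neurons. Some vectors label inner hair cells despite a neuronal promoter, and thin sections catch too few to tell. Cryoprotect the rest in 30% sucrose, embed and cut 14 µm sections parallel to the modiolus onto adhesive slides.
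5. Stain for the tag, TuJ1 or HuD, myosin VIIa and nuclei. Give thick sections 72 hours in primaries and 48 in secondaries, then clear. Include transduced hippocampus, also treated with EDTA, as a positive control.
6. Image three to five spaced sections per ear at fixed settings. In Fiji, identify cells blind to the tag, then score them against a threshold set from controls.

Report percentage transduction and neuron density by turn for every animal, including failures, alongside protein localisation, hair cell and other off-target expression, capsid, dose, route and injection age.

Agree on success beforehand, for example half the neurons labelled in four of six ears without obvious cell loss. If only the hippocampus stains well, review the injection and capsid first.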